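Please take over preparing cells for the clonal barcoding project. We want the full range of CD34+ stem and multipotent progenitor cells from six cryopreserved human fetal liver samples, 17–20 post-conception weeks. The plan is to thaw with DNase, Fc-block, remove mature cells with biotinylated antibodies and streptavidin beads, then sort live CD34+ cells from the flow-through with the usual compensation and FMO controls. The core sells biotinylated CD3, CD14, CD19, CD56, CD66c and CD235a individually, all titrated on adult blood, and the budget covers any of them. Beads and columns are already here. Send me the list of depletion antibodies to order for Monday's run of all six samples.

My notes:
Whatever sticks to the column never reaches the sorter, so each antibody has to spare the fetal progenitors we want to barcode. Titration on adult blood shows that these reagents label mature cells, but says little about CD34+ cells in liver at 17 to 20 weeks. Compensation and FMOs on the flow-through would not reveal a missing subset either.

CD3 and CD19 look comfortable. Surface CD3 belongs to committed T cells, and although CD19 will remove CD34+ B progenitors, those fall outside a stem and multipotent target. CD14 and CD56 should chiefly take monocytes, macrophages and NK cells, along with some committed or nonhaematopoietic cells. CD235a deserves a moment because glycophorin A appears on very early embryonic blood precursors. By this age, though, strong expression means erythroid commitment, and erythroid cells are the main bulk I need to clear. It stays.

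CD66c is the one I can't justify. In adult blood it reads as a granulocyte marker, but it is CEACAM6, which is less restricted than the CD66b commonly used for depletion. It appears on immature myeloid cells and on some CD34+ leukaemic blasts, so expression does not guarantee maturity. I have no assurance that fetal multipotent cells lack it, and a column can retain even modestly labelled cells. Losing such a subset would skew the clonal output while leaving a perfectly convincing CD34 gate. With all six samples thawed on Monday, there would be nothing to go back to.

Leaving it out costs very little. Mature granulocytes are sparse in liver at this stage and survive freezing poorly, and any survivors will fall outside the live CD34+ gate. Progenitor loss is only a risk, and I can't put a size on it, but I'm quite sure a slightly shorter sort isn't worth taking it.

I'll send the order as biotinylated CD3, CD14, CD19, CD56 and CD235a, with a line explaining that CD66c is omitted because it could remove cells we want.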